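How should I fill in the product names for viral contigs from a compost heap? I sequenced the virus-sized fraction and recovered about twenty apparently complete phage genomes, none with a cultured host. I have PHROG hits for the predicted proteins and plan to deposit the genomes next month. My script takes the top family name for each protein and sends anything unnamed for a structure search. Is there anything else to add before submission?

Send the named proteins for the structure search as well. Otherwise, a misnamed family passes straight into your deposit with an excellent score, because that score measures only resemblance.

Use HHblits profiles built on UniRef30, accepting PHROG hits with probability at least 80% and E-value at most 1e-4. Within each genome, flag repeats of jobs normally done by one gene. Run everything against pdb70, keep hits above 80% probability and below 1e-3, and discount those covering just a small domain. Then ask which function suits the surrounding genes.

Rename a protein when structure and surroundings support the same alternative, noting the previous name, release and reasons. If they disagree or are silent, mark it uncertain. Check that related genomes share the layout and that no essential job is left vacant.

A good illustration is phrog_800, "terminase small subunit" in September 2021. In Kuttervirus it is a surplus copy with nucleotide metabolism neighbors and deoxynucleoside kinase structural matches, so "putative deoxynucleoside kinase" fits better. How common such errors are remains unclear.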